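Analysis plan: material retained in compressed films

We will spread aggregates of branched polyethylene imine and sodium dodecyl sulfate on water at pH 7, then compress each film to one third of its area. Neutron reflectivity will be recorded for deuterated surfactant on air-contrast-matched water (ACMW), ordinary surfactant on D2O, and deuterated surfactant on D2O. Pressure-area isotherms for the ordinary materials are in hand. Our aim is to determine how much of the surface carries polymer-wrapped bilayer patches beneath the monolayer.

Coverage will be allowed to depend on isotopic composition. In these films, two contrasts can agree on roughly 40% while deuterated surfactant on D2O shows nothing resolvable, so imposing one coverage could bias the whole model. The mechanism is unproven.

1. Before beamtime, we will simulate every contrast from zero to beyond the expected coverage. Deuterated surfactant on D2O will start as a monolayer with its bound polymer, with both the bilayer and the polymer beneath it removed.

2. We will calculate each layer's scattering length density as Σφᵢρᵢ, using component volume fractions and scattering length densities corrected for proton exchange. Deuterated bilayer nearly matches D2O, so that contrast will detect patches mainly through their polymer.

3. Chain, headgroup and bound-polymer parameters will be shared, with chains and headgroups constrained to equal molar amounts.

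4. The bilayer and its underlying polymer will have shared thicknesses, but their volume fractions will vary by contrast, with zero permitted. We will compare this with a fully shared fit and adopt separate values only if the improvement is clear. This test will precede any adjustment of the bound polymer to suit one curve.

5. We will calculate the surfactant excess, Γ = Σφd/(N_A V), over all layers, where φ is surfactant volume fraction, d is thickness, N_A is Avogadro's number and V is molecular volume. It will be checked against ACMW data at Q = 0.01–0.03 Å⁻¹. Exceeding a full monolayer, about 4.2 μmol/m², will support patches for that composition only.

Any zero will be reported as "no extended structures resolved". Because weak bilayer contrast, film variability or misassigned polymer could contribute, we will follow up with repeat films and ellipsometry on each composition.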